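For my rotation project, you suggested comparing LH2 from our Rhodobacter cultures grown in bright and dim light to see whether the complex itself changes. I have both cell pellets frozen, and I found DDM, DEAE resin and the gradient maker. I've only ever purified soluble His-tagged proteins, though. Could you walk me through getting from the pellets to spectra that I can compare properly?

The main new step is isolating membranes and dissolving them in detergent. Process both pellets together, cold and in dim light. Resuspend in 20 mM Tris pH 8 with DNase and protease inhibitor, then French press or sonicate. Clear at 15,000 g for 20 minutes, and pellet the membranes from the supernatant at 150,000 g for 90 minutes.

Resuspend both to an A850 of about 50, measured on a dilution, and save a little. Stir with 1.5% DDM for an hour, then ultracentrifuge for 30 minutes and keep the supernatant. From here on, include 0.03% DDM in every buffer.

Layer onto 0.2 to 1 M sucrose gradients and spin for 16 hours at about 200,000 g in a swinging bucket rotor. LH2 is the upper of the two main coloured bands, above RC-LH1. Bind it to DEAE, elute with 0 to 400 mM NaCl, and pool fractions with the best A850/A280, typically near 3 or above.

Exchange both into the same buffer, dilute to an A850 near 0.5, and scan 250 to 950 nm. Normalise at the 590 nm bacteriochlorophyll band, then compare peak positions, B800/B850 ratios and carotenoid bands. A shoulder at 875 nm means residual LH1, so repeat the DEAE step.

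Rhodobacter often changes the amount of LH2 more than its spectrum, so matching spectra are a real result. Confirm small differences with fresh cultures, since oxygen also alters the carotenoids.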